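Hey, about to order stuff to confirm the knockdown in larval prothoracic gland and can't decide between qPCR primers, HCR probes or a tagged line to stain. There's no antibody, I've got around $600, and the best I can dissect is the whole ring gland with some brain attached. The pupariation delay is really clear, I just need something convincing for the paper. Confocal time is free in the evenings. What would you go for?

I'd go for HCR. It shows loss in the gland itself, whereas brain and other ring gland cells could mask it in qPCR.

- Order about 20 probe pairs, avoiding the hairpin region, plus one amplifier and buffers. Get a quote first, though an oligo pool and borrowed amplifier should fit your budget comfortably.
- Leave the brain attached for handling and as an internal control if it expresses the gene.
- Image about ten glands per genotype at identical settings, matching by stage because of the delay.

Choose qPCR only if the gene is largely gland-specific, or a tagged line if an endogenous one already exists and you need protein evidence. Spend any change on a second, nonoverlapping hairpin, since reviewers will want to see the delay reproduced.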